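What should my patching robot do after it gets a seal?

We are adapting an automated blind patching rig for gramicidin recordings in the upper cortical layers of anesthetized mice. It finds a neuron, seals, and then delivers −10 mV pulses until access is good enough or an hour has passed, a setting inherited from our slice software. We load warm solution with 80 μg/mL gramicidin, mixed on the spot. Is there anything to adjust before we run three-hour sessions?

The transients your robot sees grow as gramicidin forms pores in the membrane under the tip, lowering series resistance. With a warm, fresh, concentrated fill in living cortex, this goes quickly. Expect a good patch to drop about twentyfold, to somewhere near 50 MΩ, inside 10 minutes. One that has not reached 100 MΩ by then reportedly never becomes worth recording, so your timeout leaves the robot idle for 50 needless minutes per bad seal.

Set it to 600 seconds from gigaseal. Every 30 seconds, have the software calculate resistance in MΩ as 10 over the peak in nA, averaging the raw-peak estimate with one from an exponential fit extended back to pulse onset. A plateau under 100 MΩ should trigger acquisition. A value over 100 MΩ at timeout should trigger a pipette change. Don't let a gentle downward slope reset the clock.

This threshold is a rule of thumb from a single lab, so save and plot every trace. If most attempts time out, remix the solution. If successes arrive just before timeout, let a few slow ones run to see whether extra time buys anything.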